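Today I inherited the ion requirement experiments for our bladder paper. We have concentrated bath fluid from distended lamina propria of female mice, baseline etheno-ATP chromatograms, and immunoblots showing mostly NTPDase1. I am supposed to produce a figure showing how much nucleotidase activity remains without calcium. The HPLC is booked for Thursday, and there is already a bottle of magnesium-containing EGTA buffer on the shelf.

Can one number describe the remaining activity? That would require ATP and ADP hydrolysis to move together. NTPDase1 alone would suggest a small drop in both, but this fluid holds several enzymes. In that EGTA buffer, the first step can accelerate while the second stalls, causing ADP to collect. The literature is divided, so I have to check this in our material.

I therefore need etheno-ADP before Thursday. I will wash matched enzyme portions twice on 10 kDa filters, using either 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺ or the same magnesium plus 5 mM EGTA. Each buffer gets independent etheno-ATP and etheno-ADP incubations, at 2 µM and 37°C, alongside enzyme-free blanks and an EGTA/EDTA control without added ions.

Aliquots will go into cold pH 4 buffer at two-minute intervals until minute ten, then occasionally until sixty. I will plot each species as its percentage of all etheno-purines.

Only the ADP-fed reaction can show me that ADP hydrolysis survives, since ATP might yield AMP directly. The figure will have one panel per substrate.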